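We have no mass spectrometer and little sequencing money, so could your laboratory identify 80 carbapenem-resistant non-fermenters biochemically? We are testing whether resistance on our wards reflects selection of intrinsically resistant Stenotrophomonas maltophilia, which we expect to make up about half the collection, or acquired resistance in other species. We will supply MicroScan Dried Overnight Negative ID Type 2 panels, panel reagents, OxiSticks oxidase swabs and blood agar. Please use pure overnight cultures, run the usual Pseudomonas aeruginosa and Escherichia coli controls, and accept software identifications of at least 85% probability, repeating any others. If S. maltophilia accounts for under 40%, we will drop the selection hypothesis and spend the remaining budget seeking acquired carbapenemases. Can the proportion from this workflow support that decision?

If half your isolates are S. maltophilia, you expect 40, and you would drop the hypothesis at 31 or fewer. For 80 independent isolates, sampling error is about 4.5, so chance alone would take you that low only about 3% of the time. That is acceptable provided identification loses very few.

Pure overnight cultures address mixed or stale inocula, and your controls should reveal failed reagents. Slow growth could give weak panel reactions, although repeating doubtful results offers some protection. Neither measure helps if an isolate reproducibly gives a reaction that the software counts against its species.

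Oxidase could be such a reaction. S. maltophilia is conventionally described as oxidase-negative, but a substantial minority of isolates test positive, and the swab result is entered as part of the MicroScan identification. A positive result could therefore steer a true S. maltophilia towards another non-fermenter or leave it unidentified. The 85% threshold measures fit relative to other database entries, so a wrong name can pass, and a repeat would probably give the same reaction. Your P. aeruginosa and E. coli controls would behave perfectly throughout.

I do not know how often this would happen in your collection, but the margin is small. Losing one in ten would reduce the expected count to 36. Losing one in five would reduce it to 32, giving you nearly even odds of abandoning the hypothesis when your expectation was right. A single oxidase-positive clone circulating on the wards could cost more still, and you cannot rely on errors in the opposite direction to compensate. You might then spend the remaining money seeking acquired carbapenemases in isolates whose resistance comes from the intrinsic L1 enzyme.

The panel proportion alone therefore cannot support dropping the hypothesis. Run the panels as proposed and keep the isolates, with one addition. If the count falls below 32, test those assigned to other species or left unidentified, including the oxidase-positive ones, with a validated S. maltophilia-specific PCR. That means roughly 50 to 60 inexpensive reactions and no sequencing. Redirect the budget only if the corrected proportion is still under 40%.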